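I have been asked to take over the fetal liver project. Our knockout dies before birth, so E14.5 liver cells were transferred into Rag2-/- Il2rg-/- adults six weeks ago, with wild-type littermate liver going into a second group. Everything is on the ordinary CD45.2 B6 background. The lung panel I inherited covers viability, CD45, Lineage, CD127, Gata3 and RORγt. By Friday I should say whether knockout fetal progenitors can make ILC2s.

Could this panel say yes without any graft? It could: these hosts can keep a few Lineage- CD127+ lung cells, some Gata3-high, and CD45.2 won't separate them from fetal progeny. The host cells lack ST2 and CD25, so I'll add both antibodies and count only double positives. Labs differ on seeing this background, so I'll stain our own untransplanted, identically conditioned mice too. My final gate must be essentially empty in them and populated after wild-type transfer. Knockout counts clearly above background mean yes. Gata3-high cells without those markers leave the question open.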